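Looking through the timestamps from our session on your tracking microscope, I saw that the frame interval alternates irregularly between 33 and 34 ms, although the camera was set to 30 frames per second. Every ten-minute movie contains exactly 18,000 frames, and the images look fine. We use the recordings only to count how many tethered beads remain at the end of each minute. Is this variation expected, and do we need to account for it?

Yes, this is expected, and you don't need to correct for it. At 30 frames per second, each frame takes 33.33 ms, so timestamps recorded in whole milliseconds give a mixture of 33 and 34 ms intervals. Slight timing jitter in the computer can make the pattern irregular.

Your 18,000 frames are exactly what ten minutes should contain, and a dropped frame would show up as a gap of about 67 ms. A millisecond either way has no effect on a count made once a minute, so just count the beads at every 1,800th frame.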